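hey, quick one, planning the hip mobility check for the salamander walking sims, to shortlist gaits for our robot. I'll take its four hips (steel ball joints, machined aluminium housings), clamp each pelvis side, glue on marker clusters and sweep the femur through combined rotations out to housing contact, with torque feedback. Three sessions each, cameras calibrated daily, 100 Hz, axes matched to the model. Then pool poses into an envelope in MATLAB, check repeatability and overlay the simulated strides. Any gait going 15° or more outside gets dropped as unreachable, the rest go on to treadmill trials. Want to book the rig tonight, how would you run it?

My first thought is whether clamping and sweeping could change the limit you are measuring. In an animal hip, dissection, drying and applied load all alter the range because soft tissue sets much of it. Here you are testing the robot's own metal joints, and housing contact is the same stop they will meet while walking. Sweeping combined rotations also captures the way one rotation restricts another.

Steel can dent aluminium, and a clamp can distort a housing. Torque feedback lets you stop at contact, though, and progressive damage would show as drift across the three sessions. Elastic flex at modest torque should be roughly a degree or less, far short of 15°. Glue could stiffen a joint if it reached the socket, but the clusters need not sit near the bearing, and binding would show in the torque. Shiny metal can create false marker reflections, although these usually fail to fit a rigid cluster. A 100 Hz rate is ample for slow sweeps.

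I also wonder about pooling. A combined envelope can be slightly more generous than the tightest hip, but machined joints should agree closely once their axes are matched to the model, and your repeatability check would expose an outlier. The bench sweep may also miss limits from actuators, cables or the body. Those omissions would let a few unsuitable gaits through to the treadmill, where they would be caught. The more costly error is discarding a usable gait, and I see no plausible way for this setup to understate a hard stop by 15°.

I would book the rig and run it as planned. I am confident that a gait that far outside the envelope is unreachable as simulated on these hips, and the remaining risk of keeping a marginal gait is what the treadmill trials are for.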